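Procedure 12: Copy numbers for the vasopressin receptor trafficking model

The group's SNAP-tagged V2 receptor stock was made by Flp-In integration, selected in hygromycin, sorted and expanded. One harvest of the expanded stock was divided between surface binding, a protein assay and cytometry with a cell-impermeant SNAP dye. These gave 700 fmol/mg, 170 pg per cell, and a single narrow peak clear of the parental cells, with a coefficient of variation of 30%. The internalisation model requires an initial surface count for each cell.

1. Use one narrow distribution for this stock. Had we known only that the cells were resistant and shared an insertion site, we would also model broad mixtures, since some receptors give pools stretching from no detectable signal to very strong expression. Our expanded cells form one narrow positive peak, which settles the choice.

2. Set the average to 0.602 × 700 × 170, or about 72,000 surface receptors. Binding and cytometry came from the same harvest after sorting, so the average and the spread describe the same population.

3. Convert to lognormal parameters, which keeps every count positive. The measured spread gives σ² = ln(1 + 0.30²), about 0.086, and μ = ln(72,000) − σ²/2, about 11.14.

4. Draw one value for each cell and round it to a whole number, because the model tracks individual receptors.

5. Compare the generated histogram with the scaled cytometry trace to catch arithmetic slips. Once the centre, width and upper tail agree, run the internalisation model.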